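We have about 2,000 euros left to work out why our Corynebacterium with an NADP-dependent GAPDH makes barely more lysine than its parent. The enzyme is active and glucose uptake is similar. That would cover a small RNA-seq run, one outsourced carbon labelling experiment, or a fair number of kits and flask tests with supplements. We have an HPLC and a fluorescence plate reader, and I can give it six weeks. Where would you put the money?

I'd spend it on flasks and kits, because NADPH may not be limiting lysine. RNA-seq is unlikely to settle that.

1. In weeks one and two (700 euros), compare both strains in triplicate for lysine yield, by-products and NADPH/NADP. Quench immediately, since pelleting distorts the ratio. Measure intracellular lysine too, as accumulation suggests limited export.
2. In weeks three and four (400 euros), replace some glucose with gluconate, and separately add 20 mM aspartate or pyruvate, matching total carbon. Gluconate helping only the parent suggests your enzyme already supplies enough NADPH. A precursor response points to pyc.
3. Spend the remainder overexpressing the best candidate: pyc, lysE or, if nothing responds, feedback-resistant lysC.

If native gapA remains, it may carry most of the flux, so try lowering it. Save labelling for later.

Extra NADPH often lowers oxidative stress but sometimes raises it, hiding a benefit. Before dropping the construct, check whether an antioxidant helps your strain more than its parent.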